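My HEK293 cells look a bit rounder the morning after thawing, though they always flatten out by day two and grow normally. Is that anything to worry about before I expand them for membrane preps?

No, that's normal. HEK293 cells attach loosely and often need a day or so to recover from freezing and spread out. Since yours flatten by day two and grow normally, go ahead and expand them without changing how you thaw.

Give them two or three passages before seeding for the preps, particularly if you'll be transfecting. Split them at about 80% confluence, usually 1:5 to 1:10 every three or four days. If this is a stable line, add the selection antibiotic back once they have recovered, typically at the first passage. The expansion is also a convenient time to freeze a few early vials and run your routine mycoplasma test.

For the membranes, harvest at about 90% confluence, or around 48 hours after a transient transfection. A 15 cm dish gives roughly 20 million cells, which is a useful figure for planning how many to seed. Rinse gently with PBS, adding it down the side of the dish because the cells can lift off in sheets. Then scrape them into cold PBS or detach them with PBS containing 1 to 2 mM EDTA. Avoid trypsin, which can clip the surface proteins you want to keep.

Pellet the cells at about 300 to 500 g for five minutes. You can go straight to homogenizing in cold buffer with protease inhibitors, or snap-freeze the drained pellets and store them at −80 °C. Freezing lets you pool several harvests into one large prep, so a whole series of experiments can use the same batch. Store the finished membranes in single-use aliquots, and keep later batches within a similar passage range so that expression stays comparable.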